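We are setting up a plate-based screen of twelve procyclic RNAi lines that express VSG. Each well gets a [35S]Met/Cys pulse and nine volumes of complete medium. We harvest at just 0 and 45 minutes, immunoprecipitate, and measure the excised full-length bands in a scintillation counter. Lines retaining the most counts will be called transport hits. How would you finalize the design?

Your 45-minute window mostly overlaps the half hour during which some such lines keep incorporating label after dilution. Added counts could create false hits, and two points cannot separate them from retention.

This is not universal, so pilot each line, induced and uninduced, with and without cycloheximide (try 10–100 µg/mL). Count full-length plus released VSG at 0, 5, 10, 20 and 30 minutes. If drug-free totals rise, premix the lowest effective dose into every well's chase medium, checking that later decay is unaffected. If they stay flat, screen as planned.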